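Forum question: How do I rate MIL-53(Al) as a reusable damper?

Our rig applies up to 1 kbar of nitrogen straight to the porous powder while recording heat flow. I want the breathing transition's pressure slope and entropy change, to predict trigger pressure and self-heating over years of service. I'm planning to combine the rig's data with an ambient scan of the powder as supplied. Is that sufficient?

Best answer: A quick combined fit could give you the trigger pressure and heat of a material your damper no longer contains. ZIF-4(Zn) comes out of such runs with its transition about 50 K higher, presumably from retained nitrogen. It also loses around nine tenths of its signal, and prolonged runs leave much of it as a dense polymorph. MIL-53(Al) won't necessarily follow suit, but it is flexible and admits the gas.

Collect a broad ambient calorimetry scan and a room-temperature diffractogram, run the full duty cycle, and collect both again. A displaced or weakened peak, or extra reflections, marks a new material. In that case, track it through lengthening exposures, fit the slope from pressurized points only, and check slope and heat by sweeping pressure isothermally.

Give the exposed ΔS per total mass and divided by the active fraction, which is one minus the dense and non-switching mass fractions from diffraction. Missing some inactive mass makes that quotient a lower bound.

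Base the damper's rating on cycled powder, and retest each batch before reuse.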